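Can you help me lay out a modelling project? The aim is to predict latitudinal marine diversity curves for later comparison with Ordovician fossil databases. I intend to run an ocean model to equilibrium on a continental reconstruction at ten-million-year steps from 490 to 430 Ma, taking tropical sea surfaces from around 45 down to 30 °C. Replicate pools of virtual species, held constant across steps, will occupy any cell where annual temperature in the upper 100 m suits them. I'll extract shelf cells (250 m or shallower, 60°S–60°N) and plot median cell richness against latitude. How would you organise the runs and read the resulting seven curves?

If these curves proved wrong despite equilibrated oceans and agreeing replicates, the fault would lie in an input that every replicate shared.

One candidate is shelf placement. However, each cell's richness depends only on its temperature, and a median does not grow with shelf area. Misplacing a continent mostly changes which longitudes represent a latitude band. To reshape the curves, the resulting temperature errors would have to rival the 15 °C cooling or the latitudinal gradient. They are more likely to be a few degrees, mattering mainly in sparsely occupied bands.

The other candidate is the species pool, whose thermal limits determine the temperature of peak richness. Replicates drawn under the same rules cannot test those limits. Different limits could shift the peak appreciably, but reversing the trend would require more species suited to 45 °C than to 30 °C, which is implausible for marine animals.

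The plan can therefore proceed. Equilibrate the seven oceans, apply identical pools to each, and plot shelf medians in fixed latitude bands with cell counts and the spread among pools. All-ocean medians and alternative thermal limits provide cheap sensitivity checks without further ocean runs. The likeliest result is a tropical trough with richer high latitudes at 490 Ma, followed by peaks moving equatorward and tropical richness rising as the sea cools. The curves should be read as the local richness that temperature permits under fixed niches, and compared in shape with sampling-standardised local fossil richness.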